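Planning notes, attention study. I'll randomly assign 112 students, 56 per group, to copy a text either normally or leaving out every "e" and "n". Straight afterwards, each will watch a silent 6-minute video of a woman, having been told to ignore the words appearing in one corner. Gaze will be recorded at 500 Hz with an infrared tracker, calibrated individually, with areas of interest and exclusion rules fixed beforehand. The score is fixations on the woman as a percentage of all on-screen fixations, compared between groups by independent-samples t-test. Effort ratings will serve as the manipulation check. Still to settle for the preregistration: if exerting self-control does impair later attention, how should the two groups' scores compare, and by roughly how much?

The letter-omitting group should score lower, because weaker control means more glances at the words. The gap is probably modest: as a rough guess, 0.2 to 0.5 standard deviations, or 2 to 5 percentage points if the SD is 10.

Scores may bunch near 100%, so could skew manufacture a significant difference? With 56 randomised students per group, the means will be close to normal, and under the null both groups share the same skew, keeping false positives near or below 5%. The t-test stands.

I'll preregister a lower percentage in the letter-omitting group, noting that this sample gives about 80% power for a difference of 0.53 standard deviations.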